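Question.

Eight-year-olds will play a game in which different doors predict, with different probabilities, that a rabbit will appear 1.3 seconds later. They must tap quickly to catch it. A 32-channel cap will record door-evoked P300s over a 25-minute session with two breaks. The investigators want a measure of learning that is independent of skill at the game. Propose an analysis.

Model answer. The proposed marker may appear only when what has been acquired is also put into action. Markers of that sort confuse inactivity with absence. Fungal spores that added metal has protected from an inhibitor can look dead in a growth assay, because they survive without growing until the inhibitor is removed.

A child may similarly know the best door but get ready only occasionally. Subtracting the doors' average responses would then understate learning, especially in distractible children. In adults the P300 enhancement probably tracks use of the cue on each trial, but findings are inconsistent between laboratories, and its behaviour in children needs testing.

I would link each door to the ensuing correct response time. Within children, I would compare high- and low-probability trials matched to 5, 10 and 15 ms, checking who supplies the pairs. I would also compare the fastest and slowest thirds of high-probability trials. Survival at every tolerance would support sensitivity beyond speed. If the effect instead disappeared on matching and re-emerged in the speed split, I would call it cue use, and measure knowledge by having children choose the rabbit's likeliest door.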